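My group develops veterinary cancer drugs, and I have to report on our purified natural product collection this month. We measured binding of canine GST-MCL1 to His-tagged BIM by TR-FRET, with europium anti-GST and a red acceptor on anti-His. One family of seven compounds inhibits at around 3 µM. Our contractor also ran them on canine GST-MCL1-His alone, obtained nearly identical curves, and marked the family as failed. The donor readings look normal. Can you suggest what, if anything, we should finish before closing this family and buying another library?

Report the family as unresolved. The contractor's control contains MCL1, so a compound that really binds MCL1 could reduce its signal with BIM absent. Nearly identical curves are compatible with either detection interference or one binding event acting in both assays. Normal donor readings cannot settle this, because interference with tag recognition can leave them unchanged.

The missing experiment uses the same tags without MCL1. Ask for the following work.

First, obtain GST-His with no insert. Set the GST-MCL1-His concentration so that its signal matches the interaction assay, and use that same concentration of GST-His, with unchanged antibodies and buffer. Matching matters because GST dimerises, and part of the signal may travel between neighbouring molecules. An effect on that association is one possible, unproven way for a true ligand to inhibit the contractor's control.

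Second, run the seven compounds as dilution series in all three formats. The ratio R is 10,000 times the 665 nm emission divided by the 620 nm emission. Percent inhibition is 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground). Recheck the donor counts on these plates.

Third, make the decision. If GST-His is also inhibited at around 3 µM, reject the compounds responsible. If it stays flat while GST-MCL1-His responds, keep them as possible MCL1 ligands.

Fourth, measure the survivors' binding to canine MCL1 lacking GST, by SPR or thermophoresis. For comparison, include any other primary hits that affect neither control. Those remain worth keeping, though you do not yet know where they bind.

Fifth, immunoprecipitate MCL1 from treated canine cells and quantify BIM relative to the MCL1 recovered. Then test for inhibition of MCL1 function in cells.

State in your report that a flat GST-His curve would only justify follow-up. Support for this pattern is limited, and compounds that aggregate or denature MCL1 could produce it too, so check solubility and wait for the binding and cell results before claiming specific inhibitors.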